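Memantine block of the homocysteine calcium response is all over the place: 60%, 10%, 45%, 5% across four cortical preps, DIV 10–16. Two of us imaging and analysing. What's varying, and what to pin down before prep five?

My best bet is culture age, since NMDA receptor subunits and network activity change considerably over DIV 10 to 16. Sort your results by age and operator, and both reanalyse the same movies blind. Disagreement there implicates analysis.

Before prep five, pin these down:

- Use one age, say DIV 14, with matched density and feeding.
- Make homocysteine fresh from one form (L or DL), because it oxidises.
- Fix glycine and magnesium, which alter homocysteine responses and memantine block respectively, and add 0.5 µM TTX.
- Preincubate 10 µM memantine for ten minutes and measure the plateau with one shared script, since block develops after channels open.
- Agree on outlines, measuring cell bodies and neurites separately. Cell bodies may show less block if store release dominates there.

Interleave vehicle, memantine and 100 µM AP5 coverslips. If AP5 also blocks poorly in both regions, suspect a non-NMDA component such as mGluR5.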